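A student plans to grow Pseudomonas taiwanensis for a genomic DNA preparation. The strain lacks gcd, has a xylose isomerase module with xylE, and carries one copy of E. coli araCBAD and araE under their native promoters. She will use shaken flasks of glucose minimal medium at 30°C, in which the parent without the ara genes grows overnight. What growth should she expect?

The strain has an added transporter that it may not need, and capacity beyond an optimum can depress performance. On arabinose, araE can give this host prolonged, irregular lags, although araCBAD alone allows good growth. Too much transporter after induction is the probable reason. Not every laboratory sees the effect, so someone facing such lags should test a version without araE before strengthening the pathway.

The defect, however, appears when arabinose is there to switch the genes on. This student's only sugar is glucose, on which the defect does not show. She should therefore expect growth much like the parent's. She can inoculate from a fresh colony, incubate overnight, and harvest on her normal schedule, using the strain as it stands.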